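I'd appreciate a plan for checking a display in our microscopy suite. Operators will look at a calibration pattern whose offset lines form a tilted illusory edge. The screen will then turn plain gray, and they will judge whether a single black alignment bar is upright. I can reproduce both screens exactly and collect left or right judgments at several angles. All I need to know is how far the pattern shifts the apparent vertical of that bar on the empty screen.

Use the gray screen as you propose. A blank test field causes trouble when someone wants to know whether illusory and real contours share mechanisms, because leaving the adaptor's lines behind weakens the aftereffect and can conceal transfer. Your question concerns only the bar on the empty screen. Any weakening on that screen is part of the quantity you want to measure.

Begin by collecting each operator's unadapted judgments across a range of angles around vertical. For the adapted blocks, show the calibration pattern for its normal viewing time and present the bar after the normal delay. Counterbalance block order across sessions, allowing time for adaptation to fade before any baseline.

Fit a psychometric curve to each condition and read off the angle that gets equal numbers of left and right answers. Subtract the unadapted angle from the adapted angle for each operator. Report the mean shift and its confidence interval as the pattern's effect on that alignment screen, and compare it with your alignment tolerance.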